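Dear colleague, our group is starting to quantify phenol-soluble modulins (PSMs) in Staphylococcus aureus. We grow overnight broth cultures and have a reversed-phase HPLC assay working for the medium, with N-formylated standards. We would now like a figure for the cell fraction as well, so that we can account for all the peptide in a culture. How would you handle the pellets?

The usual first move is to digest with lysostaphin, extract with CHAPS, and call the cleared liquid the total. Unfortunately, that yields less PSM than simply washing intact cells in CHAPS. Material released from broken cells may adsorb the peptides, though this explanation remains untested.

I would measure the surface pool instead. Suspend the intact cells from 5 ml in 300 µl of 6 M guanidine hydrochloride, which extracts well and does little harm to the column. Vortex for 10 minutes and centrifuge at 20,000g for 5 minutes. Dry the supernatant, extract with 1 ml of 40% acetonitrile, and centrifuge again. Dry 800 µl, redissolve in 300 µl of water, clarify, and inject 100 µl. Divide the measured mass by 1.33 ml, the culture equivalent injected.

Present surface and medium values separately, and leave the intracellular amount undetermined. A lysate will not complete your accounting.

Little is known about how the loss varies among strains. If you must lyse, test intact and lysed portions with and without a known spike added before centrifugation. Recovery is (spiked − unspiked) / amount added.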